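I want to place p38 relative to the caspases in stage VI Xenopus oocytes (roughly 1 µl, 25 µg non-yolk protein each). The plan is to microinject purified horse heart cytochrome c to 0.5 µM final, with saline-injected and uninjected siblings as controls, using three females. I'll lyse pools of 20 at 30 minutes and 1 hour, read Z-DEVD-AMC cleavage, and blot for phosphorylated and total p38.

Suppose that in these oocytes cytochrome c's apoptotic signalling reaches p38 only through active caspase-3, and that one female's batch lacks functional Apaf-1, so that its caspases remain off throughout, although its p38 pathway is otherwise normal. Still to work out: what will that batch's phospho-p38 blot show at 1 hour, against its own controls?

At 1 hour, that batch's phospho-p38 should be at baseline, matching its saline-injected siblings and close to the uninjected ones, with total p38 unchanged.

Cytochrome c needs Apaf-1 to assemble the apoptosome and activate caspase-9, which then activates caspase-3. Without it, DEVD-AMC cleavage stays at background, and the only apoptotic route to p38 is closed. The p38 pathway is intact but receives no signal.

Could the injected material stress the oocytes by some other means? A final concentration of 0.5 µM in 1 µl is 0.5 pmol, or roughly 6 ng of cytochrome c. That is about 0.025% of the non-yolk protein and a negligible osmotic load, so there is no good reason to expect a separate stress response. Any small effect of the needle or injected volume is shared by the saline controls.

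The two competent batches should show caspase activation and increased phospho-p38, while this one shows neither. That is the pattern expected with p38 downstream of the caspases.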